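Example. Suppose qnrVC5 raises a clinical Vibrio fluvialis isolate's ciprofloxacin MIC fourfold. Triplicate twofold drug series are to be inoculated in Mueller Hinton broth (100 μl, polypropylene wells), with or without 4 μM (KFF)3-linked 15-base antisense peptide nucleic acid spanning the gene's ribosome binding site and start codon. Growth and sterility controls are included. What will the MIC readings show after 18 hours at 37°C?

Let's draw the available window first. QnrVC5 protects gyrase and topoisomerase IV from ciprofloxacin, and its fourfold contribution amounts to two wells in our series. Complete silencing would recover those two wells, leaving any resistance from target mutations or efflux in place. A 15-base PNA covering the ribosome binding site and start codon is well placed to block translation, and polypropylene limits its loss to the plastic.

Will we get enough knockdown? The carrier has to cross this isolate's envelope, it can be cut by proteases, and existing Qnr protein must be diluted by growth. Our 4 μM is within the usual working range for these conjugates in enteric bacteria, although uptake varies between species. A dilute MIC inoculum supplies little secreted protease during the decisive early hours, and cells below their original MIC can keep dividing and diluting Qnr. These limits make partial silencing more likely than outright failure, but with such a narrow window they could easily cost us one well.

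Could the conjugate lower the MIC for another reason? The cationic peptide can disturb the outer membrane, but ciprofloxacin already enters readily through porins, so mild permeabilisation should add little. Direct toxicity would have to be strong to leave a well clear at 18 hours, and a drug-free well containing PNA would reveal it. A scrambled conjugate at 4 μM would let us attribute a shift to the sequence.

We therefore expect a lower ciprofloxacin MIC with PNA, most likely by twofold and by up to fourfold if silencing is nearly complete, with turbid growth controls and clear sterility controls. That need not make the isolate clinically susceptible. If the MIC stays unchanged, we should check delivery and knockdown before doubting the gene's contribution.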